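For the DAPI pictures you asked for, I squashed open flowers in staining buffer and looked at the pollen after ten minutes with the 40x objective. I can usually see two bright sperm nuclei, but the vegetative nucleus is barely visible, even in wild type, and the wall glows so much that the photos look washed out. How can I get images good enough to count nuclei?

Your staining is basically working. The vegetative nucleus is normally faint because its chromatin is diffuse, so the main job is cutting background, most likely from excess DAPI and wall autofluorescence. Poor dye penetration comes next. I'd try this on wild type first:

1. Release the pollen without squashing. Vortex five to ten freshly opened flowers in about 300 µL of buffer, remove the flowers and spin briefly. This leaves most of the fluorescent debris behind.

2. Resuspend in about 30 µL of 0.1 M sodium phosphate at pH 7, with 1 mM EDTA, 0.1% Triton X-100 and 0.4 µg/mL DAPI. The detergent helps the dye enter.

3. Leave it for 30 minutes in the dark. If the liquid around the grains glows, wash once in buffer without dye.

4. Mount about 5 µL under a No. 1.5 coverslip and press gently, flattening the grains without bursting them. Seal the edges.

5. Set exposure manually for the vegetative nucleus, with low gain, even if the sperm nuclei saturate. Take several focal planes 1 to 2 µm apart, since the three nuclei rarely lie together.

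Prepare an unstained slide too. If its walls are equally bright at the same settings, the glow is autofluorescence, and a bandpass DAPI emission filter will help if you're using a longpass. If they're much dimmer, use less DAPI or wash again.

If the vegetative nucleus stays faint, fix flowers in 3:1 ethanol to acetic acid for 30 minutes, rehydrate through an ethanol series and stain again. Should the wall still dominate, use a confocal with 405 nm excitation to section inside it.

Count at least 100 grains per plant while focusing through them, and record unclear ones separately so that faint nuclei aren't scored as missing. For mutants, also open a few anthers directly on a slide, because defective grains may not shake loose.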